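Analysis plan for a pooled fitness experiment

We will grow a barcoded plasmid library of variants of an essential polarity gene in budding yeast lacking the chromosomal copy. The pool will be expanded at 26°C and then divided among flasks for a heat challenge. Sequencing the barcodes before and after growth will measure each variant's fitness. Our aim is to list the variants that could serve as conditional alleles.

The first run will include flasks at 26, 35 and 37°C. Comparing only 26°C with 37°C would assume that a defect persists as the temperature rises. Certain full-length boi1 alleles on centromeric plasmids break that assumption: on plates, BY4741/2 cells relying on them grow at both extremes but fail at 35°C. Such behavior is unproven for our gene and for pooled culture, but no sequencing depth can reveal a defect confined to a temperature we omit.

For each flask, we will divide each variant's reads by the wild-type reads, then calculate its score as log2(final ratio / starting ratio), divided by the number of wild-type doublings. A score near zero indicates normal growth. Variation among wild-type barcodes will set the cutoff for depletion.

The two warm flasks will be analyzed separately, since averaging them could dilute a defect present in only one. Every variant that scores normally at 26°C and is depleted at either 35°C or 37°C will advance to individual dilution spotting beside wild type at 26, 30, 35 and 37°C.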